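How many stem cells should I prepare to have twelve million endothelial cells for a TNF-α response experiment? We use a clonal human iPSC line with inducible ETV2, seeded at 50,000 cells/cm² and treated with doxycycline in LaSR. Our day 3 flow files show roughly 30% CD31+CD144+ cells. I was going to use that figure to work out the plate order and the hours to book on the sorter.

The double-positive fraction after ETV2 induction depends heavily on the base medium, so 30% is not a fixed property of your line. Replacing insulin-containing LaSR with plain DMEM/F12 may lift it past 90% and make the booking unnecessary.

Budget for this workflow instead. Lay down 200,000 cells/cm² on Matrigel in mTeSR with ROCK inhibitor, giving near confluence a day later. Induce for three days in DMEM/F12 with 1 µg/mL doxycycline, leaving out insulin and all other supplements. Tolerate the falling cell count, then reseed at about 30,000 cells/cm² on collagen IV, using human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

The input you need equals your target divided by the yield per seeded cell. With a provisional fourfold yield by day 5, that is three million stem cells on 15 cm², or two wells of a six-well plate with some margin.

Other groups report mixed outcomes, so measure purity and yield in both media at small scale before ordering. Confirm that TNF-α induces ICAM1 in those cells too.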